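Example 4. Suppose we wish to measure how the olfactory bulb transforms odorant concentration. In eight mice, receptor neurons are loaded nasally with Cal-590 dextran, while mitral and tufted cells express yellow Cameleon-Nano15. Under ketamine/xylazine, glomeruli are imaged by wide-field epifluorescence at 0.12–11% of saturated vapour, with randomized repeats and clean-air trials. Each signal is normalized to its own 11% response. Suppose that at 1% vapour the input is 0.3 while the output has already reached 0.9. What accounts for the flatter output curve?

Your two curves come through very different calcium indicators, so we need to ask what each can report. Cal-590 has a dissociation constant of roughly 0.5–0.6 µM, whereas Cameleon-Nano15 is half-saturated near 15 nM. Resting neuronal calcium is typically some tens of nanomolar, so the output sensor probably starts substantially occupied, and modest firing can use up its remaining range.

That effect is easily large enough. If the sensor nears its ceiling at 1% vapour, activity could triple by 11% with little further signal. Normalizing to the 11% response then turns that ceiling into 1.0, giving you about 0.9 at 1% even if the bulb passed on its input proportionally. Randomized repeats and clean-air trials would not reveal this. The bulb does have gain control through inhibitory circuits, but it would produce the same shape.

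Saturation of Cameleon-Nano15 is the leading explanation, and these data cannot show how much compression the bulb adds. Repeat the output measurement with a much lower-affinity calcium indicator, a voltage sensor or spike recordings, ideally also swapping indicator affinities between input and output. Only flattening that survives those changes should be attributed to the circuit.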